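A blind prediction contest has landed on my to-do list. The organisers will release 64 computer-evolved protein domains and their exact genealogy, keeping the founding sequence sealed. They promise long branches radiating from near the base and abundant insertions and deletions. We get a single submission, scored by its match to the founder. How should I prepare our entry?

These sequences arise as lineages split early and then independently replace, gain and lose residues, leaving an aligner to work out which positions correspond. I'm tempted to hand any aligner the exact genealogy. Yet in such simulations it makes near-root ancestors worse with PAGAN and Clustal Omega, so I'd run those without it. PRANK improves with it and would get it. MAFFT L-INS-i and E-INS-i recover the deepest ancestors better than all three. With one domain and one submission, I'll align using L-INS-i, bring in the genealogy for FastML reconstruction and submit that root.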